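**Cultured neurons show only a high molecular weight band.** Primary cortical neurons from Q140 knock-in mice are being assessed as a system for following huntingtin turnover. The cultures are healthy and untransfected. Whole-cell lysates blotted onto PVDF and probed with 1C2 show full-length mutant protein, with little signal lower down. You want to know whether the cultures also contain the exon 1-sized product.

**Likely cause.** The blot may be unable to show it. At native expression, a long polyglutamine stretch does not guarantee that 1C2 will recognize this fragment. PVDF can also lose it while keeping larger huntingtin, so the upper band offers no reassurance.

**Remedy.** Change both the antibody and the membrane.

1. Sonicate the cells in RIPA with protease inhibitors, and run whole lysate on a 4-20% Tris-glycine gel.
2. Include wild-type neurons and exon 1 transgenic brain of similar repeat length.
3. Transfer everything, including the stacking region, to nitrocellulose.
4. Probe with mEM48, titrating from 1:50. It recognizes the soluble fragment as well as any aggregates held at the top.
5. Look beside the transgenic band, at approximately 50 kDa. On Tris-acetate, the same species can appear near 100 kDa. Reject any band shared with wild type.

**Caution.** This advice derives from brain tissue, and findings differ among laboratories. Check it with duplicate lanes on both membranes and with both antibodies, including young knock-in cortex, before calling the cultures negative.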